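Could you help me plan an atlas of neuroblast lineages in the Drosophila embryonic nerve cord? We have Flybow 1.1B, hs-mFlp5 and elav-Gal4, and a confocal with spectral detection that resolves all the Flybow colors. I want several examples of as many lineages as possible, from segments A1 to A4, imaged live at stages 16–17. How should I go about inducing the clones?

Bleed-through is the usual anxiety with multicolor labeling, but your confocal already separates the colors.

I would think harder about the words "as many lineages as possible". You are sampling founders that arise on different schedules, using a brief stimulus. If a founder responds only after reaching a certain state, any one pulse favors those that get there soonest, and collecting more specimens repeats the preference.

Your founders are neuroblasts, which leave the neuroectoderm in waves. One very early shock might seem to catch them all beforehand, but it undersamples the late ones, about a fifth of the lineages. Your atlas would have few examples of NB2-4, NB3-3, NB4-3, NB4-4, NB5-4 and NB6-4.

Recombination appears to happen once a neuroblast has delaminated, often after its first division, although that is inferred from the clones recovered. Match your shocks to delamination by preparing two cohorts from one-hour collections at 25°C. Shock one at stages 5–8, about 2.5–3.5 hours after laying, and the other at stage 11, about 6–7 hours. Start with 28 minutes in a 37°C bath on sealed agar plates.

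Hold the early cohort at 14.5°C for 16–18 hours, then at 25°C for 5.5 hours. Give the late cohort 20 hours and 2 hours respectively. Take early lineages from the first cohort, and expect even those to lack first-born cells, such as aCC and pCC in NB1-1. Check each entry against dye-labeled references and note the omissions.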